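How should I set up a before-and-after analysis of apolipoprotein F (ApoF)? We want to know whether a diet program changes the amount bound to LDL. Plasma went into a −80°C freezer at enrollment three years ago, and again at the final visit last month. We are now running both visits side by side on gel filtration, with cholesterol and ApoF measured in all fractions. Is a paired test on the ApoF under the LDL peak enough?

That test could show a large increase even if the diet did nothing. ApoF gradually detaches from LDL at −80°C and reappears as a peak of about 96 kDa. Month-old plasma should be intact, but expect roughly a fifth to have moved by six months and most after years. Your enrollment values need rebuilding:

**LDL-bound ApoF at collection = ApoF in the LDL peak + ApoF in the 96 kDa peak.**

The remaining peak, an HDL-associated complex of 470 kDa, appears to hold steady, which is why the new one is credited to LDL. Do not add it in.

1. Get plasma lipids first, because the next step can cost up to half the triglyceride.
2. Filter at 0.45 µm, run 250–500 µL through two Superose 6 columns in series, and take 1 mL fractions.
3. Continue the ApoF ELISA from before LDL to past albumin without skipping tubes.
4. Identify LDL from cholesterol and the 96 kDa position from size standards. Place boundaries at the dips between ApoF peaks.
5. Multiply concentration by fraction volume and total each peak. Apply the formula, then divide by the plasma volume injected.
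6. If the diet changes LDL levels, also express the sum per particle, as moles of ApoF over moles of apoB across the full LDL peak.
7. Confirm that the three peaks recover about 90% or more of unfractionated plasma ApoF.

Your final-visit samples need no correction and provide a useful check, since they should have no 96 kDa peak. Don't substitute a fixed multiplier for the old samples, as the time course is too poorly mapped.

Even after summing, storage time is completely confounded with visit, and the reconstruction has not been shown to be exact in individuals. State that limitation and distrust small paired changes. If you have a control arm banked on the same schedule, compare the changes between arms.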